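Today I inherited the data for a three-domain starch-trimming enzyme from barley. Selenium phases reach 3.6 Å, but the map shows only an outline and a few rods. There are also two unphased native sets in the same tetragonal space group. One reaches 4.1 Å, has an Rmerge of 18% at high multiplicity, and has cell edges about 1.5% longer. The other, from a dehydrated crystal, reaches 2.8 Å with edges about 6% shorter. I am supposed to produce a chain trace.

The 2.8 Å set tempts me, but that much shrinkage may have shifted the domains. With my crude mask and one rigid operator, I would be averaging densities that do not match. So I will run cross-crystal averaging with the 4.1 Å set first, refining the operator from near identity. Its closer cell matters more than its resolution or Rmerge. If helices emerge and connect, I will cut out each domain's improved density and place the pieces separately in the 2.8 Å data by molecular replacement. That is where I will build.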